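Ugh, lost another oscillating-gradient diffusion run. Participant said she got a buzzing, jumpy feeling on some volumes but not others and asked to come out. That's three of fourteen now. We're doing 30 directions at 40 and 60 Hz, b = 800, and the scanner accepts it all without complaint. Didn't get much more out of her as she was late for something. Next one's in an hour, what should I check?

This is most likely peripheral nerve stimulation on particular diffusion directions. Each direction drives a different mix of axes, which explains why only some volumes do it. The scanner's check reflects an average person and may handle long oscillating trains imperfectly, so acceptance doesn't guarantee comfort.

First, look at where the three runs stopped and compare the preceding volumes with your direction table. Look for the 60 Hz block, which needs considerably more gradient for the same b and duration, and for large anterior-posterior components or several strong axes together. Check predicted stimulation per volume if you can, and that the vectors are normalised as intended.

For the next participant, lengthen the ramps if the lobes are trapezoidal, or lower b at 60 Hz. Going from 800 to 500 cuts amplitude by about 20% at fixed timing. Aim for normal operating mode, and record the change, since it affects pooling. If b must stay, adding oscillation periods lowers the amplitude at the cost of TE. Keep hands apart and ankles uncrossed, pad skin away from the bore, and check the landmark.

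The other candidate is vibration from a mechanical resonance. Check both frequencies and their harmonics against the scanner's forbidden bands, and run a few suspect directions on a phantom. Rattling or table shake suggests shifting the frequency a few hertz, whereas localised twitching in a person points to nerves.

Warn the next participant about tapping or twitching, give them the squeeze ball, and try a short block of the suspect directions first. Ask where and when they feel anything, and stop if it hurts. If it's still uncomfortable, collect 40 Hz alone, provided that's tolerated, or rebook.

Message today's participant to ask where she felt it and whether it stopped with the scan. Heat, chest symptoms or anything lingering needs medical review before you continue. With three withdrawals, call your MR safety lead before this session, too.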